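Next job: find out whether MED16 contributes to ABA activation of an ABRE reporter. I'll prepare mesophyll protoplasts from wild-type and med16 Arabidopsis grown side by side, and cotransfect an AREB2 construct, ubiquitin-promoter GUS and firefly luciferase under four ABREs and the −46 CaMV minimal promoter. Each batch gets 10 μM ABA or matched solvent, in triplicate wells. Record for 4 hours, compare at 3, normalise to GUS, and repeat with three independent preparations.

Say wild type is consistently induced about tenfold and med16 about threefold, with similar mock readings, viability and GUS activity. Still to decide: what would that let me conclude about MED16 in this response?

Let's start with what we physically measure. Light reports the amount of active luciferase, given enough luciferin, ATP and oxygen, while GUS tracks DNA delivery and general expression capacity. With similar GUS, viability and mock readings, the drop from tenfold to threefold reflects less ABA-induced signal, and we can't readily blame an inflated baseline or sick protoplasts.

Could that signal arise without the ABREs doing anything? ABA and AREB2 might act through the minimal promoter, a cryptic vector site or luciferase itself. To mislead us, that route would have to supply much of a tenfold induction and also be weaker in med16. But the −46 promoter is little more than a TATA region with low activity, and we have placed four binding sites for an ABA-activated factor beside it. Nor is 10 μM ABA likely to change luciferase activity or stability severalfold in three hours. If the ABREs were inactive, we would expect a dim, nearly flat trace. A mutated-ABRE reporter would formally establish element dependence, but this alternative is too unlikely to hold up our reading.

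We should also ask where the defect lies. Less AREB2 protein, or weaker activation by SnRK2 kinases, could look like poor Mediator function at the promoter. Similar GUS and mock readings argue against a general expression failure, though they don't measure activated AREB2. If MED16 were irrelevant to the whole pathway, however, both genotypes should respond alike, so this limits only how precisely we can state the mechanism.

We can therefore conclude that MED16 contributes substantially to ABA activation of this ABRE reporter in mesophyll protoplasts supplied with AREB2. The mutant reaches roughly 30% of the wild-type induced signal, so MED16 is needed for the full response, while some induction survives without it. Direct recruitment by AREB2 and effects on endogenous genes remain separate questions.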